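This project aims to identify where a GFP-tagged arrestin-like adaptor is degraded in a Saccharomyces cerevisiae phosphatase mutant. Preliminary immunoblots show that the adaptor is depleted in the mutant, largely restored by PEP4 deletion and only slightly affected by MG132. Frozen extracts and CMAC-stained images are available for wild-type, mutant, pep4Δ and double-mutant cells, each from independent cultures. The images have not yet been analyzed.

**Primary analysis.** The deciding outcome will be the location of the restored adaptor. Total abundance cannot identify the site, because removing Pep4 may stabilize a cytoplasmic protein by changing nutrient signaling, although that mechanism has not been demonstrated. We will outline vacuoles using CMAC and measure luminal and cytoplasmic GFP in each cell. Distributions will be plotted by culture to reveal any rescue confined to a subpopulation.

**Evidence of delivery.** We will score luminal fluorescence in the mutant retaining Pep4 and calculate the cleaved fraction as free GFP / (free GFP + intact adaptor). An endocytosed GFP-tagged permease will serve as the positive control.

**Supporting analyses.** Phosphatase-treated and untreated extracts will be compared, with reduced phosphorylation after PEP4 deletion suggesting an upstream effect. We will validate MG132 against a known proteasome substrate and test for continued decay in the double mutant using cycloheximide. Untreated samples will be included because this drug activates TORC1.

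**Decision rule.** A vacuolar assignment requires luminal accumulation and a cleaved fraction that increases in the mutant and decreases without Pep4. Cytoplasmic recovery will be reported as Pep4-dependent loss at an unresolved site.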